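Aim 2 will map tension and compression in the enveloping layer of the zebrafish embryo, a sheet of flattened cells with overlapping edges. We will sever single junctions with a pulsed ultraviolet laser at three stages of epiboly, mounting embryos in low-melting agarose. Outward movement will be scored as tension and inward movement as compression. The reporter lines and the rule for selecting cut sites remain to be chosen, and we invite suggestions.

Review: The scoring assumes that each shot removes a junction and nothing else, in a sheet with very little depth to spare. When structures are packed within the reach of a destructive probe, the response belongs to everything it struck. If the packing changes between groups, collateral damage can even produce an orderly trend.

I would look first at nuclei. In the similarly flat Drosophila amnioserosa they often lie under junctions, and striking one is associated with outward movement in a tissue that otherwise moves inward. The reason is unknown and the evidence comes from that one tissue, so it may not apply to fish, where outward recoil could be entirely real. If it does apply, your map would lean toward tension, perhaps most at the stage when cells are thinnest.

I suggest a green junction reporter with a red histone. At each stage, use pilot cuts to establish how far damage extends. Require a stack just before every shot, and accept only sites where that volume contains no nucleus from any cell. Image again afterwards, score nuclear hits blind to direction, and list them separately. Include a series aimed over nuclei to test whether hits matter here. Mark a region as tensed only if it moves outward after cuts that spare them.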